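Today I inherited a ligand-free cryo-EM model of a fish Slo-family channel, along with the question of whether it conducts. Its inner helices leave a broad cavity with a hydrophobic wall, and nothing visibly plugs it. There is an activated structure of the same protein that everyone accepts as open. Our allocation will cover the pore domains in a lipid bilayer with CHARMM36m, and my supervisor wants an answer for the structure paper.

What matters most is that I free the backbone before measuring current. Drying can require the inner helices to close in and turn hydrophobic side chains inward. If I preserve the coordinates throughout, even with mobile side chains, I could manufacture an open channel. Both structures will get identical treatment.

First, I will minimize and equilibrate for about 50 ns with backbone restraints of 1000 kJ/mol/nm², so the cavities fill.

Second, all protein position restraints come off for at least 200 ns without voltage. I will follow cavity water count, Cα distances between opposite inner helices, lining side-chain orientations and hinge hydrogen bonds, extending until they plateau.

Third, I need five to ten unrestrained replicas of roughly 1 µs at 300 mV in 1 M KCl. The field is E = V/Lz, with Lz the box height. Current is I = Ne/t for N net crossings in time t, with e the elementary charge.

Fourth, if time allows, I will repeat with the inner helices restrained to see how much relaxation matters. Deposited and relaxed conformations get reported separately.

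I will trust compaction only if it is modest, reproducible, missing from the control and leaves the tetramer intact. Lipids slipping between subunits could dry an open cavity or collapse a closed one. If they enter, I will add dummy atoms in the cavity that weakly repel only lipid tail carbons, then confirm that hydration and current match unmodified replicas where lipids stayed out. I must report any entry, since its physiological role is unsettled.

A non-conducting verdict needs both hydration and current well below the control. Roughly half the bulk water density, or more, may remain. I will check that hydration is similar at 150 mV and 0.15 M salt.

This approach rests on few channels and cannot prove that I have the physiological closed state. If the filter or a bundle crossing is the gate, a dewetted cavity might be only an intermediate.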